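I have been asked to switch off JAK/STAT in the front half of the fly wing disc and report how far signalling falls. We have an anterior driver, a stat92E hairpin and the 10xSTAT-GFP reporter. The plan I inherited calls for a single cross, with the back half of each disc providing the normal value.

I cannot call the back half normal. The pathway restrains expression of its ligand, Unpaired, so the knockdown cells will overproduce it. Their neighbours can still respond, and should signal above normal, possibly enough to form ectopic wing. Dividing by them would inflate my knockdown. I will add a control cross and compare each half with its counterpart in those discs. For inhibition that stays local, I will use dominant-negative Domeless, a truncated receptor that traps the ligand, and accept that it may block less strongly.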